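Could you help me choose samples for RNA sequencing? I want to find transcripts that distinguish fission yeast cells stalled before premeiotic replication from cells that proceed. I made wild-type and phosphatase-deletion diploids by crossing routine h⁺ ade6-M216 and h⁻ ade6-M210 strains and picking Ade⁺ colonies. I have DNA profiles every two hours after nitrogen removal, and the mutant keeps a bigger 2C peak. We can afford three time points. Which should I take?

Please remake the diploids and repeat the profiles before choosing. Cultures made your way contain cells expressing a single mating type, plus cells that mate. The former should look stalled at 2C, and the latter raise the upper peaks. Your sequencing could end up describing different mixtures of mating and meiotic cells, with little bearing on the phosphatase. Colony color won't reveal this.

First, and most importantly, fix the mating types. Use prototrophic parents carrying mat1-P H1Δ17 and mat1-M H1Δ17, so neither can switch. Mark one locus with linked hphMX and the other with linked natMX. Delete the phosphatase gene in both using a third marker, and add distinct fluorescent reporters under the P-specific map3 and M-specific mam1 promoters. Prepare matching wild-type, mei3Δ and mei4Δ pairs.

Second, cross each pair on malt extract agar and move it a day later to yeast extract agar containing both drugs. Work from fresh double-resistant colonies, because overgrowth lets meiosis begin early.

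Third, seed minimal sporulation liquid, with nitrogen and without amino acids, at OD600 0.025. Let it reach 0.3–0.5 overnight. Wash three times without nitrogen and resuspend in that medium at 0.5.

Fourth, validate the cultures. Most starved cells should show both colors, and wild type should make spores by 24 hours without conjugating. Expect around 70–95% of cells to pass a clump gate. The mei3Δ strain shows true 2C arrest, and mei4Δ shows replication without spores. Examine the mutant microscopically, as reaching 4C need not mean meiosis.

Finally, if the defect persists, sequence samples from before, during and after wild-type replication in the new time course. That window may still be broad, since these strains don't ensure tight synchrony.

Switching is the likely explanation for the mixture, but it is unproven, and the fraction affected is not well measured. Putting the reporters into your present strains would let you see it yourself.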